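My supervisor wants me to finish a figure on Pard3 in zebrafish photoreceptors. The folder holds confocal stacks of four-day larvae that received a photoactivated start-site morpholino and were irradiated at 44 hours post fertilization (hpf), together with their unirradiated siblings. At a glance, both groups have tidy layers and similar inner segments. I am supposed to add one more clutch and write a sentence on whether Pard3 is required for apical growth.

Another clutch at 44 hpf would not settle this. Differentiation begins around 52 hpf, so these embryos had only eight hours for the morpholino to bind and for their existing Pard3 to disappear. Polarity proteins can need something closer to a day. I could get these same images whether or not Pard3 matters.

The new embryos will be irradiated at onset minus 22 hours, or 30 hpf. Because that interval is a rough guide whose cause hasn't been pinned down, I will flank it with 24, 36 and 42 hpf. I want the latest exposure that gives a convincing defect and keeps the layers, which stored protein probably protects for some time.

From each group, and from a repeat at 44 hpf, I will stain a few embryos for Pard3 at 52 hpf. I will also verify the lamp with a 5 hpf exposure, retain unirradiated injected siblings, and count photoreceptors before measuring them. For now, my sentence will say that the existing experiment leaves the requirement unresolved.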